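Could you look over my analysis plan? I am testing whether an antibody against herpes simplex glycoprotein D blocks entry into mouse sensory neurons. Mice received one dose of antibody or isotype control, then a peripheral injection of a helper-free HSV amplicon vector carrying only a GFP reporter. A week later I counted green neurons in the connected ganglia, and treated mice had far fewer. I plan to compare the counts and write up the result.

Go ahead with that comparison. An early readout becomes a problem when antibody temporarily restrains a virus that is still replicating. Such an infection can rebound after two or three weeks and cause deaths months later, so survivors need long observation. Your helper-free amplicon lacks the viral genes needed to make progeny. Nothing can multiply and spread as the antibody declines, and holding mice for months would not improve your answer about entry.

Count sections blind to treatment, using the same ganglion levels and fluorescence threshold throughout. For each mouse, divide GFP-positive neurons by all neurons counted, and use the mouse as the unit of analysis. Calculate percent inhibition as 100 × (1 − mean treated fraction/mean control fraction). Obtain a confidence interval by resampling mice within each group, and use a Mann–Whitney test if you need a P value.

Describe the result as reduced neuronal transduction at this dose and timing. Antibody performance is inconsistent between labs and models, so confirm the effect size in an independent cohort.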